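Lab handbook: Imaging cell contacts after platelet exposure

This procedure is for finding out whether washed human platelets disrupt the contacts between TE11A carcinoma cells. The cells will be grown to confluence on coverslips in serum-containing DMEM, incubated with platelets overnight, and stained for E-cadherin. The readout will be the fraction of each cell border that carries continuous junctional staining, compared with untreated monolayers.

Use ordinary DMEM for this assay. When the readout is vimentin mRNA, ordinary medium understates the response of TE11A cells to platelets, and we add 2 mM EGTA to strengthen it, avoiding more than 3 mM, which almost abolishes it. Here the readout is the integrity of E-cadherin junctions. They depend on calcium, so a chelator would disturb them by itself.

1. Give the confluent coverslips fresh serum-containing DMEM without EGTA, so that the junctions are intact when the platelets arrive.
2. Add washed platelets to the test wells and an equal volume of suspension buffer to the controls. This leaves platelets as the only difference.
3. Incubate both groups for the same time, because contacts change as a monolayer ages.
4. Rinse gently with calcium-containing buffer and fix promptly, since calcium-free washes can also loosen contacts.
5. Stain and image all coverslips with identical settings, so that border scores are comparable.

Score the platelet-treated borders against the buffer controls, and keep the medium's usual calcium until fixation.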